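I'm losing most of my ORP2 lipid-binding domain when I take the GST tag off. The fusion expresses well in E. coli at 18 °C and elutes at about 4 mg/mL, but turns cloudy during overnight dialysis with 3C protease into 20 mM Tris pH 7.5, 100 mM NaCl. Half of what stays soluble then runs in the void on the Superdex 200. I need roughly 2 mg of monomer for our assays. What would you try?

I'd first raise the salt and skip the dialysis. GST is probably keeping a marginally soluble domain in solution, and you're removing it at high protein concentration and fairly low salt. Dilute the fusion to about 1 mg/mL in 20 mM Tris pH 8, 500 mM NaCl, 10% glycerol and 1 mM TCEP, and cleave at 4 °C for about four hours. Cleaving on the resin in that buffer also works well and leaves GST behind.

Before committing a prep, run some uncut fusion on the Superdex. If much of it is already in the void, the problem starts earlier, so induce with 0.1 mM IPTG, lyse gently in high salt and cleave only the nonaggregated peak. Otherwise, compare 50 µL digests at 150, 300 and 500 mM NaCl, with and without glycerol, then spin and run the supernatants on a gel. Check the winner by gel filtration, since soluble doesn't guarantee monomeric.

Keep that buffer throughout, concentrate only to 1 to 2 mg/mL and flash-freeze small aliquots. Start with 15 to 20 mg of fusion to allow for the tag's mass and losses.

If it still aggregates, try His-SUMO, or an MBP fusion left uncut. Retaining GST is less attractive because its dimerization can distort membrane assays.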